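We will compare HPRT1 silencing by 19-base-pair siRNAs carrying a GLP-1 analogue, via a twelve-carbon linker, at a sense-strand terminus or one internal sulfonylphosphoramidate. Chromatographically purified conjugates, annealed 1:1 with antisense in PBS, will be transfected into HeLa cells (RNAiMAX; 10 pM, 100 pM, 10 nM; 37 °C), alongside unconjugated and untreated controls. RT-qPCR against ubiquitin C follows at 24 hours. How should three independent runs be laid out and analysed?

Each run should use a separate passage and fresh transfection mixes, with every construct at every dose in triplicate wells and positions varied between runs. Average the replicate wells, since the run is the independent unit. Check that ubiquitin C Ct stays steady, calculate ΔCt as HPRT1 minus ubiquitin C, and subtract that run's untreated value to obtain ΔΔCt.

A potent siRNA will probably be near maximal knockdown at 10 nM, so differences should show most clearly at 10 and 100 pM. Three doses can reveal a substantial potency loss, though they cannot support a reliable IC50. Because RNAiMAX supplies the delivery, the comparison tells us how well silencing tolerates each attachment site.

Analyse ΔCt with construct, dose and their interaction as factors and run as a block, comparing the conjugates with each other and with unconjugated siRNA, adjusted for multiple comparisons. Report percentage mRNA remaining (100 × 2^−ΔΔCt), showing all three runs and confidence intervals. An attachment site is well tolerated if it closely matches unconjugated siRNA at the doses giving partial knockdown.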